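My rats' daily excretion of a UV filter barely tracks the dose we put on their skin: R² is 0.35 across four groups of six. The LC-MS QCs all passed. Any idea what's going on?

My best bet is that the amount getting into the rats differs from the amount applied. If the site is uncovered, they can lick it, rub it off or shed it into the urine funnel. Use a nonocclusive protective cover, house them singly and wash the site after a fixed time, such as six hours.

Next is saturated absorption, since piling more onto the same area adds little uptake. Spread a fixed formulation at about 2 mg/cm² and vary the area to change the dose. Clip a day ahead and avoid nicked skin.

Incomplete urine collection or deconjugation could also do it, and QCs spiked with parent compound would pass either way. Rinse the funnels and count the rinse, and check hydrolysis with a conjugate standard. If your filter is extensively metabolized, measure its main metabolite.

To separate these, plot individual rats against dose. Wide scatter within groups suggests grooming or collection losses, with low creatinine output pointing to the latter. Tight groups that level off suggest saturation. Plot plain concentration too, since multiplying by urine volume can add noise, particularly for a lipophilic parent compound. That may explain only part of the scatter, but if concentration fits clearly better and volume doesn't vary with dose, use it as your dose marker, keeping amounts for the fraction excreted. Then rerun a few urines with and without glucuronidase/sulfatase. Unusually high free parent in the outliers suggests direct contamination.

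Before another full study, try a few rats with covered sites, collect for 72 hours because skin releases compound slowly, and assay the covers and washes. If urine still tracks poorly, use plasma AUC to measure exposure.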